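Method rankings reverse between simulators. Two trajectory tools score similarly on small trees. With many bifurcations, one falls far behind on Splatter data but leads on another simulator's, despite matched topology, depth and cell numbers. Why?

The simulators probably turn the same tree into different expression geometry, which favours different tools.

1. Splatter's successive paths are not forced to diverge, so non-adjacent branches increasingly lie close together as forks are added. Some tools jump these short-circuits far more readily than others. Plot distances between noise-free means against true tree distances in both simulators, looking for distant segments with similar expression. If present, regenerate with persistent, branch-specific changes, or compare only well-separated trees.
2. Signal per fork may differ. Match the number and size of expression changes between sister branches, along with dispersion.
3. Fixed preprocessing may lose branches in large trees. Try 20, 50 and 100 principal components, scaling cluster numbers with branch count.

Start with the distance plot, then apply one noise model to both sets of means. A gap confined to short-circuited trees reflects tolerance of overlap, which matters only if your tissue has similar geometry. If the reversal persists on well-separated trees across ten seeds, report rankings separately and favour the simulator that better resembles your real data.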